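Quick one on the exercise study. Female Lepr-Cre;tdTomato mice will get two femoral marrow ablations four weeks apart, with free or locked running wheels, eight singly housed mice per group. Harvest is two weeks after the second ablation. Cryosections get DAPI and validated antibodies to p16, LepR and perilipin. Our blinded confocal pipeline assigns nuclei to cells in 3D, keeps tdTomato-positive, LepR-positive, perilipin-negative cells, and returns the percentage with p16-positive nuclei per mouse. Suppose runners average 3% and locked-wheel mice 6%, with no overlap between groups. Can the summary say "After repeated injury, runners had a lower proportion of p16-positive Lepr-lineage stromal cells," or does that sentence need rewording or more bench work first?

Both groups are females of the same genotype, housed alone with a wheel, ablated twice and harvested on the same schedule. Isolation, surgery and the presence of a wheel therefore cannot separate them. Runners may end up leaner, load their femurs more and repair at a different pace, but those are consequences of running. They would matter to a claim about mechanism, and your sentence makes none.

An error common to both groups would most likely lie in the counting. Marrow is crowded, and a p16-positive macrophage nucleus could be credited to a stromal process wrapped around it. Assigning nuclei in 3D and requiring both tdTomato and LepR addresses that. Nonspecific p16 staining would be the other concern, but the antibodies are validated, and scoring nuclei avoids most of the cytoplasmic autofluorescence of injured tissue. Blinding keeps threshold choices from favouring either group.

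The denominator deserves a look because tdTomato persists in descendants, and running could shift how many become fat or bone. Counting every red cell could then mean comparing different cell types. Here, perilipin exclusion removes adipocytes, and requiring current LepR largely removes mature bone cells, leaving a population fairly called Lepr-lineage stromal cells. Expansion of its p16-negative members could lower the percentage without any positive cells disappearing, but "proportion" would still be accurate.

That leaves whether the words outrun the evidence. Each mouse supplies one value, and complete separation of eight from eight is very unlikely by chance. "After repeated injury" says when you looked, so it needs no uninjured group, and "p16-positive" reports the stain without claiming senescence.

Yes, use the sentence as written. With that result, I am confident it describes what you measured, and it needs no further bench work.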